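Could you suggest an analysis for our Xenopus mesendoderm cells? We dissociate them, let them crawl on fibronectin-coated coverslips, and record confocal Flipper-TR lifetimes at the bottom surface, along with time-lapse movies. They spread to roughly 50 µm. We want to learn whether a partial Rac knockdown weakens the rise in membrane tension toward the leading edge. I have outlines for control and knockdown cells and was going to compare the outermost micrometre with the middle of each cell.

That comparison would overstate the gradient, and could show one in knockdown cells that have lost it entirely. On glass, the outer 1–2 µm reads high even without protrusion, probably because the section there includes unadhered membrane, whose lifetime is about 0.25 ns longer. The protrusion signal is a roughly linear fall of only about 0.2 ns over 10 µm or more. Separate the two by shape.

1. Mark front and rear sectors from edge movement in the movies, regardless of the cell's long axis.
2. Within each sector, average lifetime in 0.5 µm steps of distance d from the nearest edge.
3. Pool the rear profiles and find where they level off. Exclude that width at the front as well, using 2–3 µm as a first guess. This step matters most.
4. Fit τ(d) = a − G·d to every front profile, from the cutoff to 10–12 µm. End earlier if the pooled profiles flatten, and use the same window for both groups.
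5. Compare G between groups. Persistent migration typically gives about 0.01–0.02 ns/µm, although your frog cells may differ. Avoid comparing absolute lifetimes across cell types.

The window is inferred from profile shapes and has not been validated, so test it. Rear slopes should be close to zero, and shifting the cutoff 1 µm inward should hardly affect G. Arresting actin with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide should erase the long slope while sparing the rim.

Also image upper and lower membranes to measure the offset on your own coverslips. Very thin lamellipodia can blend both surfaces past the cutoff, so treat the correction as approximate. If the knockdown cells are poorly polarized, expect their fronts and rears to look alike.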